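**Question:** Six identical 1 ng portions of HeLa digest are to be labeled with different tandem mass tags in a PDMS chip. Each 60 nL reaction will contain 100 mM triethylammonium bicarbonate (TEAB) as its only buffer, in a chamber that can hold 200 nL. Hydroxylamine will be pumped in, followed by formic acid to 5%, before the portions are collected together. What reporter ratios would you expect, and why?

**Model answer:** Competition from an amine buffer is the usual worry, but TEAB's amine is tertiary and does not take up the tag.

More significant is that reactions worked out in tubes will be confined in a different polymer. Equal inputs give equal outputs only if the vessel withstands each mixture and releases its contents evenly.

The ratios should ideally all be one. If some PDMS chambers become obstructed, however, their reporters will read low by an unpredictable amount, which could be misread as unequal tag quality.

This plan invites that outcome, because hydroxylamine and then formic acid can leave PDMS channels darkened and blocked by bubbles. Acid-driven breakdown of hydroxylamine is a possible explanation. A Tris quench prevents these effects despite the TEAB and 5% acid. Each chamber should therefore receive 20 nL of 200 mM Tris at pH 8, followed by an hour of shaking to allow for slow mixing. Adding 80 nL of 10% formic acid then completes the reaction at 160 nL, within the chamber's capacity.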